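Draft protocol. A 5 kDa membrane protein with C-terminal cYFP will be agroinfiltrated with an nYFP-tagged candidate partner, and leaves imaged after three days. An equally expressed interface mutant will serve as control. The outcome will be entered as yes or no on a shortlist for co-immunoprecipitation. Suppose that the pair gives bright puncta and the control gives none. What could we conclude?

Comments. The tag outweighs its carrier, and only one arrangement is used. Such a load can cover surfaces that a protein needs. With small membrane proteins, reciprocal split-YFP pairings can both shine while marking different organelles, probably because a sorting signal is hidden.

That may well happen here, but it corrupts a positive result when the puncta are read as the complex's native location. This protocol asks only whether the candidate merits a biochemical test. Specific fluorescence in any compartment answers yes, so the one pairing suffices, without organelle markers.

1. Infiltrate test and control mixes at a total OD600 of about 0.3.
2. Image both with identical settings.
3. If only the test pair fluoresces reproducibly, record an interaction between the fusions and shortlist the candidate.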